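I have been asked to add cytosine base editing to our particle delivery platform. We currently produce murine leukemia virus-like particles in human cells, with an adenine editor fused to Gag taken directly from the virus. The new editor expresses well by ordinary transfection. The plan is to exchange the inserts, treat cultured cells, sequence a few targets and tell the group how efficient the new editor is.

A straight exchange could make me undersell this editor, possibly severalfold. It will be translated together with Gag, whose native codons can limit supply despite good standalone expression or success with another cargo. I will also build a version with human-optimized Gag codons, keeping the protein and helper unchanged. After producing both in parallel, I will measure editor-to-p30 ratios by ELISA, run dose curves and compare matched doses at each target. If loading and editing climb together, supply was limiting. Evidence beyond AncBE4max is lacking, so I need that comparison.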